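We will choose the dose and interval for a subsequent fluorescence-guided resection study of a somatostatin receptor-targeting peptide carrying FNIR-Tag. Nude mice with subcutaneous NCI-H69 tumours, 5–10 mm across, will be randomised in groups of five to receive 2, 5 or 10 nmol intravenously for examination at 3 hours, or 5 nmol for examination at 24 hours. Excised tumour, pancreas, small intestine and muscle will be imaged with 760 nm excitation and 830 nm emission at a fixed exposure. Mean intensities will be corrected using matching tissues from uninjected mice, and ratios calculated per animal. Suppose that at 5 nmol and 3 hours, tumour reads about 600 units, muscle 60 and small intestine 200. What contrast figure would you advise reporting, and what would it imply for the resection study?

The corrected readings give 600/60, or 10, against muscle and 600/200, or 3, against small intestine.

Absorption and scattering could distort these ratios as measures of probe concentration. Near-infrared light samples roughly a few millimetres, so a 5–10 mm tumour and thin bowel wall contribute different volumes. However, erasing the intestinal contrast would take a threefold bias, and erasing the muscle contrast a tenfold one, both unlikely in these lightly pigmented tissues. A surgical camera also sees emitted light under similar optical effects, so brightness is the relevant quantity.

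Receptor saturation is another consideration. Five nanomoles in roughly 2 mL of blood initially gives micromolar levels, against a likely nanomolar affinity. Higher doses may therefore add more background than tumour signal, but the dose series tests this directly. Three hours should allow substantial clearance of a small peptide, and the 24-hour group shows whether waiting improves contrast at an acceptable cost in brightness.

The report should give about 10:1 against muscle and 3:1 against intestine, as per-animal ex vivo fluorescence ratios with their spread. For abdominal resection, 3:1 is the more relevant figure and exceeds the usual working benchmark of about 2:1. This supports 5 nmol at 3 hours as a workable choice, subject to the pancreatic reading and the other groups, although microscopic deposits will be dimmer.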